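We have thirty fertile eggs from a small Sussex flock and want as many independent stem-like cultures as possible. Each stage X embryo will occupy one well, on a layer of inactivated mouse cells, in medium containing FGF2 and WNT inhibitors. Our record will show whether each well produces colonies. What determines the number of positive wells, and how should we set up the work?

Each embryo gets one chance. If N embryos are seeded and each succeeds with probability p, the expected number of cultures is N × p. With N fixed, we must work on p.

A well scores positive only if some cells multiply without differentiating. That depends on the cells beneath them as well as the medium, so p belongs to the combination. On primary mouse embryonic fibroblasts, the customary choice, most chicken cells differentiate in this medium and p is around 0.1. On the STO fibroblast line, it is roughly three quarters with one WNT inhibitor and can approach one with both IWR-1 and XAV-939. Thirty embryos should thus give about three cultures on primary cells, or well over twenty on STO. A second inhibitor does not close that gap, so the feeder must be settled first. The procedure follows.

1. Grow STO in DMEM with 10% fetal bovine serum. Arrest it with 10 µg/mL mitomycin C for two hours, wash, and freeze aliquots.
2. One day ahead, thaw it into 24-well plates coated with 0.1% gelatin.
3. Gently pipette each area pellucida apart and seed it with both inhibitors and 4 ng/mL FGF2. Higher FGF2 doses impair passaging, while PD0325901 and CHIR-99021 reduce colony formation and should be left out.
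4. Feed daily. After two to three days, apply Accutase for five to seven minutes and replate on new STO in 12-well plates.
5. Estimate p as embryos yielding flat colonies with large nuclei and prominent nucleoli, divided by embryos seeded.
6. Confirm identity through SSEA-1 staining, three-germ-layer differentiation in embryoid bodies, and POUV, SOX2 and NANOG expression relative to fresh blastoderm.

The reason for STO's advantage is unknown, and these approximate probabilities have a narrow basis, so check your feeder batch and inhibitor doses on spare embryos. Finally, p describes only getting started. Expect maintenance for just several passages.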